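A marker that can leave its cell will identify the wrong cells. In plant roots, mCherry aimed at the endoplasmic reticulum partly remains free and moves next door. The neighbours glow as though they expressed the gene, although their fluorescence fills the nucleus and cytoplasm instead of outlining the reticulum.

Similarly, natural killer cells cultured with activated T cells acquire the T cell marker CD3 by contact, so a rule that discards everything bearing CD3 undercounts them. In both cases, carrying a protein is mistaken for making it.

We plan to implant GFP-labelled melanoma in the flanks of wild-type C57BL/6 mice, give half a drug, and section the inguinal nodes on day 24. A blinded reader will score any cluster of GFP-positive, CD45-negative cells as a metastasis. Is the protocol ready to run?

Here too, identity rests on a protein that has had time to move and be picked up. The tumour corresponds to the expressing root cell or the T cell, and the node's residents to the recipients. False positives would blur any benefit of the drug.

The recipient to watch is known from mammary tumours, whose tdTomato collects on follicular dendritic cells regardless of metastasis. These cells are clustered and CD45-negative, so they pass the proposed rule. GFP from melanoma may behave likewise, and needs checking first.

Stain for CD21/35 to reveal their networks and IgD to outline follicles. Exclude green signal that follows the networks, measuring it separately to test the suspicion. Count only intact, nucleated cells with GFP-filled cytoplasm, and replace day 24 with collection at matched primary tumour size, so that slower growth cannot pass for reduced spread.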